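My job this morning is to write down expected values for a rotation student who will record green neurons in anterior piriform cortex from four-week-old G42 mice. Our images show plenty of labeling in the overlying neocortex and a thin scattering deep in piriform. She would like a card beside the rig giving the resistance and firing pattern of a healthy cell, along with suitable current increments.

That thin, deep scattering warns me that the line may mark a different cell type there. If I copied neocortical fast-spiking values, she could discard healthy cells. I will write: "Expect roughly 450 MΩ, 1 ms half-widths and adapting trains reaching about 70 Hz. Use 5–10 pA increments, since 10 pA gives about 4.5 mV." The evidence is limited, so these are guides and should not become rejection criteria. She should check her technique on neocortical green cells in the same slice, and use PV-Cre if she wants representative piriform PV cells.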